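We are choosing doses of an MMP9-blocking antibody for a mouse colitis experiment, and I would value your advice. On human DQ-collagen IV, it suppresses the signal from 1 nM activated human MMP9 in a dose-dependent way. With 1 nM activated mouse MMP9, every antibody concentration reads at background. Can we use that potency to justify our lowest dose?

Look first at the mouse wells without antibody. They probably read at background too, since mouse MMP9 can be active yet show no digestion of human DQ-collagen IV where the human enzyme works well. That observation has limited backing, so check it directly. If those wells match the blank, your plate says nothing about mouse potency. Retitrate against 1 nM mouse enzyme on 25 µg/ml DQ-gelatin for 30 minutes, with 0.25 nM human enzyme alongside. Require clear antibody-free cleavage before calculating inhibition, and postpone dose selection until you know the antibody blocks mouse MMP9.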